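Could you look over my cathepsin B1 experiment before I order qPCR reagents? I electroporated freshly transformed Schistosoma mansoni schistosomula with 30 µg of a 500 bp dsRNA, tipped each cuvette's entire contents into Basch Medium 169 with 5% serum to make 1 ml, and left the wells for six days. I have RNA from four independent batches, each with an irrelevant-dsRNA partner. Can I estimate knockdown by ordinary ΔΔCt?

Yes. Delivery falters when dsRNA is washed away straight after the pulse, because these young worms are silenced mainly by soaking, probably through swallowing. Washing leaves gut knockdown at 15% or less and tegument knockdown around half, whereas soaking typically exceeds 75% for both.

You transferred everything, so your worms spent six days in 30 µg/ml, a full dose. Subtract control ΔCt from treated ΔCt within each batch, average the differences, and report 1 − 2^(−ΔΔCt). Laboratories report mixed results on delivery, so check your own estimate against that expectation.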